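Expressing plus-tip reporters in cultured microglia with AAV-DJ

When planning live imaging in primary microglia, it is common to assume that the cells resist standard AAV and that single-stranded vectors express slowly, leaving only mRNA or a microglia-evolved capsid with a 5-7 day wait. That assumption is unsafe. In cultured neonatal mouse microglia, single-stranded AAV-DJ, a catalogue capsid, gives enough plus-tip eGFP to track growing microtubules two days after infection. Results differ between labs, however, so include the check below in your first run.

For a workable protocol, culture triturated P2-P3 mouse brains in DMEM with 10% FBS for 10-14 days. Shake off the microglia at 300 rpm for 60 minutes and maintain them on collagen IV-coated glass, in the same medium plus 10 ng/mL CSF-1, for up to four days. Add single-stranded AAV-DJ encoding CBh-driven plus-tip eGFP at a starting MOI of 5 × 10^4. Two days later, image by spinning disk at one frame per second for 300 frames.

Plus-tip reporters form discrete comets at low expression. These conditions give low, fairly even expression, judging from bench experience rather than cell counts. The virus alone causes no detectable rise in inflammatory marker expression, though this rests on limited testing that could miss transient responses.

Capsid influences AAV tropism, so AAV-DJ itself may explain the rapid expression. Alternatively, neonatal microglia grown in serum may be permissive to many capsids. The protocol holds for these cultures under either explanation.

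To check your own cells, compare untreated, virus-only and LPS-treated (5 µg/mL) wells at 48 hours for percentage of fluorescent cells, trackable comets, survival and expression of Nos2, Ptgs2 and Il1b, since microglia can sense viral vectors. If comets are untrackable or virus-only cells are unhealthy or activated, first try adjusting the dose or changing the lot, then move to mRNA or a specialized capsid if the problem persists.

This approach applies to neonatal mouse microglia grown with serum and CSF-1. Treat it as untested in adult, human, iPSC-derived or serum-free microglia, in slices and in vivo, and pilot it before relying on it there. Tracking needs only some cells to express the reporter, so measure the transduced fraction before running an assay that needs most of them.

For plus-tip tracking in cultured neonatal mouse microglia, start with single-stranded AAV-DJ and a CBh promoter at an MOI of 5 × 10^4, run the control wells alongside, and image at two days.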